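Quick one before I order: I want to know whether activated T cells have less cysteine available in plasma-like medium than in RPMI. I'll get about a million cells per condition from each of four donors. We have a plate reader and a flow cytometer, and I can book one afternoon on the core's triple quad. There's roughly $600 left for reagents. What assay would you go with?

I'd use the triple quad to measure intracellular cysteine as its NEM adduct. A million cells should be enough, and eight samples plus standards fit in an afternoon. Plate kits struggle with so little cysteine, and flow thiol dyes mostly report glutathione or protein thiols.

Spend the money on NEM and isotope-labelled cysteine, adding labelled glutathione if the budget stretches. Count the cells, spin briefly, rinse once in cold PBS and extract immediately in 100 µL of cold 80% methanol containing 10 mM NEM and about 1 µM labelled cysteine, already reacted with NEM. Allow 30 minutes on ice, spin and store the supernatants at −80 °C so all donors run together.

Ask the core to set up the transition beforehand (247 to 158 in positive mode is the usual one), and try a spare extract if possible. Bring standards spanning about 10 nM to 10 µM and a cell-free wash blank. Collect glutathione–NEM too, as a useful fallback if cysteine is too low.

Match the dialysed serum and time since feeding, and omit 2-mercaptoethanol from both media, because it delivers cysteine independently of the cystine transporter and could erase your difference. Compare within donors, and record cell size on the cytometer, since smaller blasts could explain less cysteine per cell.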